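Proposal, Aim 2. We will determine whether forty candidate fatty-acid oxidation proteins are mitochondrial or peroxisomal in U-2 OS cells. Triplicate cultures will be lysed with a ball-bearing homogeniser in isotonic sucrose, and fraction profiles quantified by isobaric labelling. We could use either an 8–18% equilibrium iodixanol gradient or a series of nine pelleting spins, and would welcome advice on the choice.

Review. This aim rests on a single distinction, so overall resolving power is a poor guide. A method that is best on average can still be weak for two objects that are alike in the quantity it responds to. A cruder method, sensitive to another quantity, may do better.

The gradient does give the sharper map overall, but it responds to density, and these two organelles can run close together on it. Pelleting also responds to the square of diameter, and mitochondria extend to about 2.5 µm against 0.8 µm for peroxisomes. The applicants could spend four times the cells and three times the fractionation time, only to get less decisive assignments.

I recommend the spins. In gently lysed osteosarcoma cells they can resolve this pair better, with size the probable but untested explanation. The series should follow a 200 × g clearance and finish near 120,000 × g, with the supernatant as a tenth fraction and one multiplex per replicate.

The evidence comes from one line, and reports elsewhere are mixed, so please add a pilot with cross-validated marker F1 scores. It should confirm that mitochondria and peroxisomes separate, and examine pelleting's weakest pairs: peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion. Merge any unresolved classes before classifying the candidates.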